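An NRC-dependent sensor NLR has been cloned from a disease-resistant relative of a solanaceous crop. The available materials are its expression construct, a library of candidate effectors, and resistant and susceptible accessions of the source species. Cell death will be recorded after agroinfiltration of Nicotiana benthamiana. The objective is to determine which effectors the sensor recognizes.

Such screens usually rely on wild-type plants to supply helpers, but a transferred sensor may activate those helpers unaided, making all effectors appear recognized. Weakening the promoter is not a dependable cure. Because evidence on this mismatch is sparse, a pilot will determine the design.

The sensor will first be expressed alone in wild type and nrc2/3/4. If it is quiet and functional in wild type, that host will be retained. Death confined to wild type will prompt helper replacement.

For replacement, 35S-driven NRCs from both species will be assessed in the knockout with and without sensor. We will seek a donor helper that causes no death in either condition and supports a known sensor-effector pair.

Effectors, shortlisted in donor accessions where feasible, will be delivered individually with sensor and helper into knockout leaves, initially at OD600 0.2. A hit requires death at three days, a responding known-pair control, and survival when the effector is omitted or an unrelated sensor substituted. Resistance will be assessed separately by infecting stable transformants.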